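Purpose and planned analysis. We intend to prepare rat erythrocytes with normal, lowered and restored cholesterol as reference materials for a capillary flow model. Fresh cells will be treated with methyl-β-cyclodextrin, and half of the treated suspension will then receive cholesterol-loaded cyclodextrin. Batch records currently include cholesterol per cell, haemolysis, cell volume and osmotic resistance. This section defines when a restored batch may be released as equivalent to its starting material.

The obvious release test is a return to starting cholesterol, backed by normal osmotic resistance. Both can be satisfied by cells that still lack cholesterol-enriched domains on their curved rim and still filter badly. Release will therefore also depend on microscopy of all three preparations.

1. Dilute the cholesterol probe mCherry-D4 in medium containing 1 mg/mL albumin, and clear aggregates at 20,000 g for 10 minutes.
2. Incubate live cells in suspension with 0.55 µM probe for 25 minutes at 20 °C, then wash gently.
3. Allow four minutes of attachment to poly-L-lysine, change the medium, allow four minutes of spreading, and image at once by confocal microscopy.
4. Tally rim and central domains on each visible face, and divide the rim count by the total. Brightness cannot substitute, since the probe also binds without domains.

A batch passes only if content, counts and rim fraction meet tolerances fixed beforehand from untreated replicates. The supporting evidence is limited and may not transfer to rats, so we will first confirm rim domains in untreated rat cells.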